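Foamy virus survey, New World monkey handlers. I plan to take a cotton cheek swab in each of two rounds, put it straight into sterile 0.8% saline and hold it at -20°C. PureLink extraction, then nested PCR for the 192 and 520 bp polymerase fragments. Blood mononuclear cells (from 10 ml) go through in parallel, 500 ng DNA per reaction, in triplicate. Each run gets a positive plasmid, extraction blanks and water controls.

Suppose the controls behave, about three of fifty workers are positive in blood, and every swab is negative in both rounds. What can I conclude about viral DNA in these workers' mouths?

A negative PCR has meaning only in relation to the number of cells examined. For blood, that number is known: 500 ng represents roughly 75,000 cells, or about 225,000 across three reactions. Purified mononuclear cells reliably supply that much clean, intact, human DNA.

A cotton swab in saline does not guarantee any of those properties. Cheek swabs often yield enough for genotyping, roughly tens of nanograms to a few micrograms, but genotyping targets a sequence present in every cell. Cotton retains material, part of the recovered DNA is bacterial, and saline does nothing to inhibit nucleases before freezing or during thawing. Degradation would particularly affect the 520 bp target. The plasmid shows that the PCR works and the blanks check contamination, but neither shows that a swab delivered amplifiable human DNA.

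The shortfall could easily decide the result. Human foamy virus infections generally have low viral DNA loads, and the abundant oral virus of natural monkey hosts cannot be assumed. At an illustrative one copy per 50,000 cells, the blood triplicate would contain four or five copies and usually score positive. Swab reactions containing 20 ng of human DNA each would together contain about 0.2 copies and miss the same load roughly 80% of the time. A second round repeats the same limitation. Moreover, only the three blood-positive workers are known to be informative, and a cheek swab may miss virus elsewhere in the mouth.

The supportable conclusion is that viral DNA was not detected in these swabs. Its absence from the mouth, or even a lower load than in blood, has not been shown. A single-copy human gene should be quantified in each extract, with a roughly 500 bp host amplicon to check integrity and a low-copy spike to check inhibition. Negatives can then be reported as upper limits per cell tested, and the three workers resampled using stabilized saliva or oral rinses if yields are poor.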